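An immunologist who cultures bacteria from a whole lymph node would ordinarily take them to have reached its immune tissue. They may instead be stuck in the surrounding capsule or vessels, which are ground up with it. Mapping bacteria in stained sections tells these locations apart.

A researcher sequencing vesicles from infected cells can be misled too. Virus particles are harvested with the vesicles, and add their RNA to the supposed cargo unless it is removed first. Both assays pool a compartment with its surroundings, then attribute everything to the compartment.

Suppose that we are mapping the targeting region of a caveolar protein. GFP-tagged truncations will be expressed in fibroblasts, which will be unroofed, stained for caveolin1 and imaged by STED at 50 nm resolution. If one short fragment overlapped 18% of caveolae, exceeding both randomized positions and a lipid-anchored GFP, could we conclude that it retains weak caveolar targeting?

| Intended compartment | Pooled with it | Overestimated |
|---|---|---|
| Immune tissue | Capsule and vessels | Bacterial entry |
| Vesicles | Virus particles | RNA cargo |
| Caveolae | Adjoining clathrin coats | Targeting |

The last row predicts that a fragment which had lost caveolar targeting, but bound clathrin structures, could still score positive. We would then map the targeting signal to the wrong region. Removal suits the virus particles, whereas an image calls for mapping, as in the node.

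The conclusion is therefore not yet justified. Caveolae often lie beside clathrin, an arrangement that neither control accounts for, and overlap near 20% fits both explanations. Label clathrin in a third colour alongside each fragment and caveolin1. Score single caveolae, separating those beside clathrin from those well away, and run cavin1 and dynamin2 as caveolar and clathrin references. Credit the fragment with targeting only if it follows caveolae, persists at the distant ones, and exceeds both chance and dynamin2.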